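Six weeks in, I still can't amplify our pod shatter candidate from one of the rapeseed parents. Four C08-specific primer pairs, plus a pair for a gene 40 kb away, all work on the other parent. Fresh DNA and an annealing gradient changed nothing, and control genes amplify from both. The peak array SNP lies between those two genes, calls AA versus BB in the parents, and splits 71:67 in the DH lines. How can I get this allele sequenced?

There may be no C08 allele to sequence, and its absence could itself explain the QTL. Five failures across 40 kb point to a structural difference or a very divergent haplotype.

My first suspect is a homoeologous exchange replacing this C08 segment with its A-genome counterpart, then a deletion, then divergence at the primer sites, perhaps from an introgression. The SNP doesn't prove the C08 segment is present: 71:67 shows that one locus segregates, but the probe may be reading the A copy as the other allele. Check its raw cluster plot and genome matches today. Order the unfiltered SNPs by position and look for neighbours failing together in that parent and the same half of the lines.

Next, design primers that bind both homoeologues and flank bases distinguishing them, and Sanger sequence both parents' products. Double peaks at those bases mean both copies are present, while A-only peaks suggest the C08 copy is lost.

Then order 20 to 30× paired-end genome sequencing of both parents, usually a few hundred euros each. Align to the full A plus C reference and compare depth. Missing C08 coverage with doubled depth over the A homoeologue indicates an exchange, while normal A depth suggests deletion. Patchy coverage with dense variants suggests divergence, in which case assemble the reads and redesign your primers.

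If that's ambiguous, or you need the junctions or complete haplotype, assemble about 20 to 30× PacBio HiFi reads, using high molecular weight DNA from young leaves.

Meanwhile, score one existing primer pair as present or absent across the DH lines, multiplexed with a control gene. Cosegregation with the peak SNP ties the failure to your locus and gives you a usable marker. If the segment is gone, every lost, duplicated or interrupted gene is a candidate, so yours still needs a functional test.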